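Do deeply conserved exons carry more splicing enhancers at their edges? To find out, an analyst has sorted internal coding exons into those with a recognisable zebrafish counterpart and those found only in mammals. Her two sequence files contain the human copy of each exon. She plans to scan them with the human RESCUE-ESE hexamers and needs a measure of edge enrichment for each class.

A stretch of L nucleotides offers L − 5 hexamer windows. If each matches the list with average probability p, the expected count is p × (L − 5). Total matches divided by total windows therefore estimates p, and flank density divided by core density measures enrichment.

Because p depends on both sequence and list, a contrast can mislead when the groups are scanned with different lists and one is unrepresentative. The zebrafish predictions are such a list: they are mainly C-rich and A-poor, and favour amino acids avoided at the fish's otherwise mammal-like boundaries. This is why lists are checked for composition and for agreement with motif-free amino acid trends.

Here, zebrafish only supplies a label. Every scanned sequence is human, and both classes meet the same human list, which is A-rich and already agrees with human boundary trends. No difference between lists can enter the contrast.

The planned scan can proceed. For each class and each exon end, calculate E = (flank matches / flank windows) / (core matches / core windows), and compare E between the classes.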